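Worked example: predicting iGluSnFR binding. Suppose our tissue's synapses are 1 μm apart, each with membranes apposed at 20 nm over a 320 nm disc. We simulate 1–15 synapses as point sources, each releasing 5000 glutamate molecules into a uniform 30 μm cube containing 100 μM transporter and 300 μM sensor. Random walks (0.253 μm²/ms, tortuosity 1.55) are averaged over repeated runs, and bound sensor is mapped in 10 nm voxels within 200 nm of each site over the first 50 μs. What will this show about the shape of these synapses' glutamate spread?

Let's ask what a uniform medium with a tortuosity factor stands for. It describes bulk neuropil over distances of micrometres, after molecules have detoured around enough obstacles for the individual membranes to average out. Does our window allow that averaging?

We draw two membranes 20 nm apart, extending 160 nm from the release site, and then add our 200 nm mapping radius. The cleft spans most of the map's width, and much of the space above and below it is cell interior. Real glutamate first spreads sideways as a thin sheet and then escapes at the rim. Our model lets it travel straight through both cells and bind sensor there.

Could that phase be too brief to matter? Using r²/4D, we get roughly 25 μs to reach the rim, or 60 μs if the quoted coefficient still needs dividing by tortuosity squared. Either is comparable to our whole 50 μs window. Also, 5000 molecules in that cleft give roughly 5 mM, far above the sensor concentration, so confinement affects local binding as well as shape. The omission could be tolerable over micrometres and milliseconds, but here it dominates.

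What about neighbouring synapses? Our root-mean-square displacement at 50 μs is at most roughly 0.28 μm, against a spacing of 1 μm. They contribute very little, so activating one or fifteen should give nearly the same local map.

We will therefore get a spherically symmetric cloud of bound sensor fading away from each source, and that shape follows from our assumptions. It won't tell us the shape of spread at these synapses, however fine the voxels. There we expect a flattened disc with glutamate emerging around its edge. To predict it, we need reflecting membranes bounding the 20 nm by 320 nm cleft, a local diffusion coefficient, and sensor and transporters on the appropriate surfaces, keeping the uniform approximation for more distant tissue.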